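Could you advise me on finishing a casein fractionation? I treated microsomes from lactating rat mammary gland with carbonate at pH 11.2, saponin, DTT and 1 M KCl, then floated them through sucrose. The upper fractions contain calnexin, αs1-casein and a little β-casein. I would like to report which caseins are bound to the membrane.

Casein-filled organelles retain some luminal protein even after your fortified carbonate treatment, and it can float, exaggerating membrane binding. Extract a fresh aliquot for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This opens vesicles and dissociates casein micelles. Pellet, wash and float again. Expect β-casein to disappear from the gradient while membrane-associated αs1-casein remains. The supporting evidence is qualitative, so verify that essentially all protein disulfide isomerase, a soluble luminal marker, reaches the supernatant.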